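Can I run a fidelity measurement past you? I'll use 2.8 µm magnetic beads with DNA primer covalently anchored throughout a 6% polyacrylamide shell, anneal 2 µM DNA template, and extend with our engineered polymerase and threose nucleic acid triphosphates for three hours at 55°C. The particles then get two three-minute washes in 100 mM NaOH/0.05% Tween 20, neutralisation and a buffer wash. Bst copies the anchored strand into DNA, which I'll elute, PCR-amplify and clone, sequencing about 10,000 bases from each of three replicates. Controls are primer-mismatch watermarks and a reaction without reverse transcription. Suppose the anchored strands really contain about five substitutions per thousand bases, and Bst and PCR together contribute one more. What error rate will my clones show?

Your clones should show about six substitutions per thousand bases, or 0.6%. That is five from the anchored strands plus one from Bst and PCR. At these frequencies the errors simply add, because two will hardly ever hit the same position.

The thing I'd think through is whether the original DNA template survives the washes. It would amplify well and contribute nearly error-free sequences, pulling your estimate down. Could it stay paired? At 100 mM NaOH the pH is about 13, which deprotonates G and T and disrupts pairing in a DNA–TNA duplex, while the covalent anchor retains the new strand. Could it stay trapped? A 6% gel is permeable to oligonucleotides, and the template had to diffuse in to begin with. Across a shell on the micrometre scale, escape should take roughly seconds or less, and you allow three minutes twice.

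PCR can still find traces, but those would have to make up an appreciable share of the clones to matter. Even 5% carryover would only lower six to roughly 5.7. You also have the right controls: the reaction without reverse transcription reveals amplifiable leftover DNA, and the watermarks distinguish copies of the primer-extended strand from the original template. Counting only watermarked clones keeps that template out of the estimate, so I wouldn't change the washes.

That leaves ordinary counting noise. In 10,000 bases you should see about 60 substitutions, with a standard deviation of about eight, so replicates between roughly 4.5 and 7.5 per thousand would be unsurprising. Pooling all three gives about 180 substitutions and a 95% interval of roughly 5.1 to 6.9 per thousand. Leave primer-derived positions and the watermarks out of the count, and report about 6 × 10⁻³ as the combined rate, or 99.4% fidelity. Subtracting the copying background gives about 5 × 10⁻³ for your polymerase.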